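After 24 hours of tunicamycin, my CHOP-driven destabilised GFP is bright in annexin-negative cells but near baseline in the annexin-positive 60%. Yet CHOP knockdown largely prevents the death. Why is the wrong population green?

Most likely the annexin-positive cells were green earlier. Destabilised GFP typically has a half-life of about two hours, and translation collapses during apoptosis, so the signal fades after CHOP has done its job. Your knockdown result fits that.

There are three explanations to consider, likeliest first:

1. The reporter has decayed by 24 hours. Sample at 4, 8, 12, 16 and 24 hours, looking for nearly all cells to turn green before annexin rises.
2. GFP has leaked out of late apoptotic cells with broken membranes. Add DAPI or a far-red viability dye and analyse the annexin-positive, dye-negative cells separately. If those are still green, leakage is the main cause. Harvest gently and keep the floaters.
3. The cells that die never expressed much reporter, perhaps through stronger translational arrest or silencing in a mixed line. If a dim population persists throughout, sort it early and measure endogenous CHOP mRNA.

The viability dye is the quickest check, but live imaging is the most decisive. Image every 20 to 30 minutes with far-red annexin in calcium-containing medium, and align each cell's GFP trace to the moment it turns positive.

If you can't image live, sort annexin-negative cells into GFP-high and GFP-low at 8 to 12 hours, replate them in tunicamycin, and compare their later death.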